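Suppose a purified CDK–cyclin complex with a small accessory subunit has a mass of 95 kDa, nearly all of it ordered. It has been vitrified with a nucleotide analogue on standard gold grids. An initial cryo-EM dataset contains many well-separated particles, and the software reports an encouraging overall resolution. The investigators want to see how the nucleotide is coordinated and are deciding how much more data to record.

A map judged by that single number could misplace the phosphates, because resolution may be much worse in one direction. The remedy follows from how the images form.

Each projection supplies a central Fourier plane perpendicular to its viewing direction. Small CDK–cyclin complexes can nearly all present one face, probably through adsorption at the air–water interface. Their planes then coincide, and additional particles merely remeasure the same information.

Now tilt the specimen by θ. Random rotations within the ice sweep the sampled plane through a band extending θ either side of the equator. On a sphere of radius k, the band has area 4πk² sin θ, so the sampled fraction is sin θ. At 30° this is one half, while the path through the ice grows by 1/cos θ. Fuller coverage therefore calls for reorienting the particles themselves.

1. Obtain the 21-residue, lysine-rich additive peptide resembling the cyclin B1 amino terminus. It may compete for the interface, although this is unproven and few complexes have been tried.
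2. Prepare 0.4 mg/mL protein in 40 mM HEPES pH 7.9, 200 mM KCl and 2 mM MgCl₂. At 95 kDa, this is about 4.2 µM.
3. Add the analogue and 200 µM peptide on ice, giving roughly fifty peptides per complex. Withhold peptide from a control.
4. Dispense 4 µL onto plasma-cleaned R1.2/1.3 holey gold at 5 °C and 100% humidity. Plunge after blotting for 1–2 seconds.
5. Since coverage is a three-dimensional property, classify and refine at least 500 movies per condition. Compare angular distributions and directional resolution, requiring broad coverage without streaking. Otherwise, consider deleting flexible domains, then detergent or tilt.
6. Only then acquire tens of thousands of movies at 300 kV, about 0.5 Å per pixel, 70 electrons/Å² and 0.8–1.8 µm underfocus.
7. Because the peptide is in excess, check whether it explains unassigned density, especially in substrate grooves.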